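A ribosome biologist would take it for granted that a ribosomal protein travels with its subunit. From today's reading, that isn't safe after EDTA. Removing magnesium splits the ribosome as intended, but also slackens its RNA and lets certain proteins drift into the light fractions.

I also read about proteins that pair through opposite charges. Even modest salt can weaken their attraction enough for a gel filtration column to separate them, so real partners score as nonbinders. Both times, the method undoes an association and the experimenter blames the molecules.

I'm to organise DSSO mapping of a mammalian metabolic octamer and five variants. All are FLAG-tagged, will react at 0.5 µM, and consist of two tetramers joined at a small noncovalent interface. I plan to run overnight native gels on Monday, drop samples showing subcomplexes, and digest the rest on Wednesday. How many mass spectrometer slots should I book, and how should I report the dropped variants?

Both answers depend on a weak joint withstanding chemical treatment and then separation, which is where association gets undercounted. My tetramers are the separable partners, DSSO might loosen them as EDTA or salt does, and the gel would draw them apart. I could book too few slots and label sound variants as disassembled.

DSSO can make a complex split on native gels while it remains whole in solution, although the explanation is untested and I can only suspect it here. I'll reserve six slots and give Tuesday to size exclusion, running each quenched sample against its untreated counterpart at similar concentration in physiological buffer. Since columns can break complexes too, any control that dissociates will need another solution measurement at 0.5 µM. I'll digest peaks matching intact controls, and drop a sample only for insufficient octamer. Few links between tetramers won't count as failure, given that small interface.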